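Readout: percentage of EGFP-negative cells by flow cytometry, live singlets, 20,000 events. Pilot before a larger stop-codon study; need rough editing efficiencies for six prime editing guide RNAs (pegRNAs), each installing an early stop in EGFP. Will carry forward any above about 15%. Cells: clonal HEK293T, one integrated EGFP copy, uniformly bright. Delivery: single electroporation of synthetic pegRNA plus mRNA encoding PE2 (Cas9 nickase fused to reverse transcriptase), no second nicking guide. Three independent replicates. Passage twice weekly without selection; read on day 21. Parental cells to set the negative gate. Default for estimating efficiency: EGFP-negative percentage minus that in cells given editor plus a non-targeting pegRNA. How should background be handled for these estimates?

I need to know what makes a cell EGFP-negative besides the intended stop, and whether the non-targeting control shares it.

Silencing or loss of the reporter could accumulate over three weeks without selection. But the control comes from the same uniformly bright clone and gets the same electroporation, editor and passaging, so it should capture that. Dead cells are gated out, and parental cells define what dark looks like.

Could edited cells still look green? EGFP is stable, but 21 days allows roughly twenty doublings, which dilutes inherited protein far below detection. With one copy, there is no second allele to mask an edit. The RNA is transient, so editing should finish early, and I see no mechanism for a large growth difference from losing EGFP.

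The control does miss indels caused by the targeting nick, which would also darken cells. However, PE2 without a second nick makes no deliberate double-strand break, and single nicks are mostly repaired cleanly. I expect indels of around a percent or less, too few to turn a poor guide into a 15% one.

That leaves the arithmetic. If the edited fraction is e and the background is b, subtraction gives e(1 − b). Even with 5% background, a true 15% reads as about 14.3%, which is immaterial for an approximate cutoff. Counting error at 20,000 events is about 0.25 percentage points, and the three replicates will show the variation in delivery.

None of this is likely to change which guides go forward. I'll keep the default, subtracting the non-targeting percentage within each replicate, averaging the three differences and carrying forward the guides above about 15%.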